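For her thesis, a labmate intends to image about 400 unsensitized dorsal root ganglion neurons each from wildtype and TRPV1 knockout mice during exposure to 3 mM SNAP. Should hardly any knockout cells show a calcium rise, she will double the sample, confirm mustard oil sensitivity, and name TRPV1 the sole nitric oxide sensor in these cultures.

Doubling the sample may just collect more background. These knockouts lose nearly all of SNAP's slow TRPA1 responses along with the fast TRPV1 ones, yet still pass the mustard oil test. Blocking TRPV1 acutely keeps around two thirds of the slow responders.

Her extra effort belongs in wildtype coverslips given 1 µM BCTC from three minutes before SNAP. Results are mixed across labs using different agonists, so she should check the contrast herself, comparing signal heights and responder counts. She should drop the sole-sensor claim if slow responses persist under full blockade.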